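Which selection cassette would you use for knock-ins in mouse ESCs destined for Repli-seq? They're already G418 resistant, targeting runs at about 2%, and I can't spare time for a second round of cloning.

I'd use human PGK-puro flanked by FRT or loxP sites, selecting at about 1 µg/ml. Human PGK usually leaves timing alone in mESCs, whereas mouse PGK and CAG can advance a late locus, so verify the species by sequence. Keep the transcript short, terminated and pointing away from long genes, since even human PGK can advance timing through a long transcript. Without recloning, your options are:

1. Leave it in, which is my choice. Neutrality isn't guaranteed at every site, so make cassette-only controls in parallel.

2. If those shift, excise it in bulk from verified clones with transient Flpo or Cre plus GFP, sort the green cells, and confirm at least 90% loss by qPCR. This adds about a week.

3. Go markerless if Cas9 can raise your efficiency enough. If your 2% is after drug selection, unselected targeting will be much rarer, so test a pool first.

At 2%, pick about 300 colonies to be reasonably sure of three independent clones.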